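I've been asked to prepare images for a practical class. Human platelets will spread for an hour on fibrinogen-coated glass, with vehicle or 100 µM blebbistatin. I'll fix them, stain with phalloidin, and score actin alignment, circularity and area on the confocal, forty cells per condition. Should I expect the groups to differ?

I'd be inferring a motor's activity from the structure it builds, and an outcome that is easily achieved can conceal a large loss. Likewise, cold detergent leaves even weakly attached proteins in membrane rafts, so they pass for normal.

But concealment needs enough activity left over to do the job. At a few micromolar blebbistatin there apparently is enough: platelets keep their shape, and it takes super-resolution to see the looser packing of their actin bundles and adhesions. My dose is 100 µM. That is near-complete inhibition, far beyond the roughly 16 µM above which shape starts to change.

So confocal morphology will do. I'll stain both groups together, image them with identical settings and score them blind. I expect the treated cells to have poorly aligned actin and more irregular outlines, while covering about the same area.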